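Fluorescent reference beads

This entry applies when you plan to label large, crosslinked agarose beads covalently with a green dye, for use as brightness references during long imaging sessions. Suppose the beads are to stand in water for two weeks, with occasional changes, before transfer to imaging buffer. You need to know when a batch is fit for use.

Approve beads only after checking dye mobility by photobleaching. Non-crosslinked FAM-labeled agarose can retain unbound dye after weeks in occasionally changed water, so treat retention as a risk in these beads.

1. Mount the beads in imaging buffer. Test the beads themselves, because slow release can leave the supernatant pale while plenty remains inside.
2. Bleach a 10 µm spot deep inside each of three beads. Leave most of each bead unbleached, so that any mobile dye can move in.
3. Observe each spot for 500 seconds and one for up to two hours, to catch slow recovery.
4. Repeat at identical settings with unlabeled beads bathed in free dye. These must recover, or a dark spot tells you little.
5. If your batch recovers, try frequent, stirred, mildly alkaline buffer washes. These might suffice, so retest afterward. The first-choice cleanup for ordinary agarose, DMSO dissolution followed by acetone precipitation and soaking, is unsuitable because crosslinked beads cannot dissolve.
6. Adopt the simplest wash after which spots bleach well and stay dark.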